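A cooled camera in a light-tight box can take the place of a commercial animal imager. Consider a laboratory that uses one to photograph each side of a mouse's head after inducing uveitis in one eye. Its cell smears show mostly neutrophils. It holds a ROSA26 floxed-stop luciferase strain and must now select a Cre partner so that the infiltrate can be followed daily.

The better partner is LysM-Cre. Although S100A8-Cre is nominally more specific for neutrophils, it can leave inflamed and healthy eyes indistinguishable in a living mouse. Any camera also collects light from surrounding tissue, and this background is strong and changes between sessions. Drivers should therefore be judged in intact animals by their contrast, calculated each session as (inflamed eye flux − fellow eye flux) / head fur flux. Evidence for this preference is limited, so first confirm that contrast exceeds baseline and sham values. Because LysM labels myeloid cells broadly, determine the neutrophil fraction separately.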